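A crisp anti-HA band on an immunoblot can represent a minority of an HA-tagged receptor. For unknown reasons, the antibody can recognise the immature protein yet miss the more abundant mature form, which an antibody to a second tag reveals. Any total that depends on one recognition site omits the forms that don't display it.

**Exercise.**

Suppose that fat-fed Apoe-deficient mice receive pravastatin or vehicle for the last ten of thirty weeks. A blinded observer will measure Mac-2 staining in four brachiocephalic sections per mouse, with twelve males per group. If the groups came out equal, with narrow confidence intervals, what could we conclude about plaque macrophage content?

**Solution.** One antibody again stands for a mixed population, so a shift between forms can distort the total. Mac-2 corresponds to the HA tag, and macrophages lacking it to the unseen receptor. The labelled share is known to fall as plaques advance and rise with statin treatment. Controls are therefore undercounted more, which can conceal a benefit: if the share rose from 0.4 to 0.8, equal staining would mean half as many macrophages.

We could conclude only that Mac-2 staining is unchanged, with macrophage content undetermined. Co-stain spare sections for CD68, Mac-2 (galectin-3) and nuclei, and count whole plaques. Use CD68 for the total, and report the Mac-2-positive fraction separately.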